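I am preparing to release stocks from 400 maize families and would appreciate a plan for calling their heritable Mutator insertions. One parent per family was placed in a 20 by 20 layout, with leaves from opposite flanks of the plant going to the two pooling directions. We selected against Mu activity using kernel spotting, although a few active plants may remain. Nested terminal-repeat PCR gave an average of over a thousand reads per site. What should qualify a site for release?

Release a site when it appears above background in exactly one row and one column, whichever end supplies the reads. Your average depth does not justify asking for both junctions. A junction amplifying at 0.89 of its partner's efficiency yields only about 1% as much after 40 cycles. The same effect makes a standard abundance cutoff misleading. Because the handicap follows that junction into every pool, even a weak insertion tends to turn up twice.

1. Combine verified reads from the two ends at one insertion coordinate.
2. Divide by each pool's total and multiply by the average total.
3. Derive a low detection limit from unrelated pools, ignoring how abundant other insertions are.
4. Apply the row and column rule, holding sites with several possible owners for genotyping.
5. Tally single-axis sites by pool. These are probably somatic, so a pile-up suggests an active plant. Inspect calls where such pools cross.

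Then count the one-ended sites among your calls to learn your protocol's bias, and include some, along with low-count sites, in seedling inheritance tests.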